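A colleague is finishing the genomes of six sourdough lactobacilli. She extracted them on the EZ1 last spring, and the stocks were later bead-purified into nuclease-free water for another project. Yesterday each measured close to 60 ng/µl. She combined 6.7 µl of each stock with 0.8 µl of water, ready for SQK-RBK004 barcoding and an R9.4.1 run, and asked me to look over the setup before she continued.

Her setup is right, and she should carry on. Dividing 400 ng by 60 ng/µl gives 6.7 µl, and the added water brings each input to the required 7.5 µl.

The mention of the EZ1 deserves a brief check. When DNA is still in that system's elution buffer, more than 2 µl reportedly inhibits rapid library preparation. The evidence is limited and sodium azide is only a suspected cause, but with such eluates it is sensible to accept less DNA to keep the volume down.

Her stocks, however, have already been transferred into water, which left the original buffer behind. Cutting back to 2 µl would reduce her input to 120 ng for no benefit, and another purification would only lose material.

She can add the barcodes and follow the kit instructions unchanged. After collecting at least 50× for each isolate, she should check read lengths and assemble with Flye, turning to another assembler if a chromosome remains open.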